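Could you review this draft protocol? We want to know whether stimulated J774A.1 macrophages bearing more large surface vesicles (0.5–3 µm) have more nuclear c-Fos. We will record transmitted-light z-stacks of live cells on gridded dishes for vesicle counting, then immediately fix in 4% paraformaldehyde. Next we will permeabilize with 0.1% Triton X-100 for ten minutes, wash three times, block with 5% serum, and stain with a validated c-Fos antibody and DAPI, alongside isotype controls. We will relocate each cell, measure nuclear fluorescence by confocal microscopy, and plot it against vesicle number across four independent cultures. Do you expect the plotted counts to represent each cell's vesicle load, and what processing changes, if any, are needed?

We start with when each measurement is made. Ten minutes in 0.1% Triton, followed by washes, could dissolve or detach many surface vesicles, and paraformaldehyde can itself raise blebs of similar size. But our counts come from live stacks recorded before either reagent arrives, so even losing every vesicle during staining would leave them unchanged. What must survive is the nucleus and its c-Fos, and this processing routinely preserves both.

Next we ask whether we can see what we are counting. With green light and a numerical aperture around one, lateral resolution is roughly 0.3 µm. Vesicles of 1–3 µm are comfortably resolved, while some near 0.5 µm will be faint, especially over the cell body. We will miss a few, but with consistent optics and scoring that is unlikely to reorder lightly and heavily laden cells.

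Then we compare timescales. A stack takes seconds, whereas large vesicles generally develop and clear over tens of seconds to minutes, so each stack is a reasonable snapshot. Nuclear c-Fos accumulates and decays over tens of minutes to hours. With immediate fixation, a gap of a few minutes is small on that scale, and the two measurements describe essentially the same moment.

Finally, we consider the pairing and the fluorescence. These adherent cells move at most a few micrometres in that gap, less than a cell diameter, so the grid should identify them reliably. A confocal section about a micrometre thick fits within the DAPI-defined nucleus, largely excluding antibody bound to surface Fc receptors, and the serum block and isotype controls address the remaining background. Four independent cultures let us see whether the relationship repeats.

We can expect the plotted counts to represent each cell's visible vesicle load just before fixation. There is little risk of processing distorting the comparison, so we go ahead with the protocol as written.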